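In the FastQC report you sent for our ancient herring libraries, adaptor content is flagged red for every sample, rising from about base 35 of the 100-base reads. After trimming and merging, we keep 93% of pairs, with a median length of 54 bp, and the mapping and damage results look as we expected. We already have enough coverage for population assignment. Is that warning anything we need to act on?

No, that warning is expected for ancient DNA. Any insert shorter than your 100-base reads gets sequenced through into the adaptor, and FastQC flags red once more than 10% of reads contain it. A rise from about base 35 fits your median of 54 bp, and keeping 93% of pairs shows that you're losing little to dimers or unusably short fragments.

Your mapping and damage results suggest the trimming worked, so go ahead with population assignment. If you'd like a report for your records, rerun FastQC on the merged reads. The adaptor flag should disappear, though you'll probably see a harmless length distribution warning because the reads now vary in size.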